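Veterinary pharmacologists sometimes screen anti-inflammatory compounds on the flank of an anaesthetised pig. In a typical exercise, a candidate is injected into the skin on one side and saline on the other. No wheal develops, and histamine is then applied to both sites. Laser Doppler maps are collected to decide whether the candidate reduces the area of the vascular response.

An injected compound must first be imaged by itself, because perfusion can rise without a wheal or any sensation. In the human forearm, 100 µl of saline gives roughly 3 cm² of flare, and 1 mg of furosemide about twice that, without itch or wheal. These values are provisional, are not found consistently across laboratories, and cannot be carried over to pigs or other compounds. Establish your own in a pilot.

Lay out four kinds of site: candidate and saline, each with and without histamine. Use equal volumes and preferably two doses. Scan about 25 cm² at baseline, once a minute for ten minutes after injection, and at matched times after the challenge. Define flare as the contiguous area around the injection exceeding the site's baseline mean by two standard deviations.

Within each animal, subtract the candidate-minus-saline difference without histamine from the same difference with histamine. Comparing only the challenged sites could discard a useful compound whose own vasodilation conceals its inhibition. Treat the corrected value as approximate, since overlapping flares may not sum.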